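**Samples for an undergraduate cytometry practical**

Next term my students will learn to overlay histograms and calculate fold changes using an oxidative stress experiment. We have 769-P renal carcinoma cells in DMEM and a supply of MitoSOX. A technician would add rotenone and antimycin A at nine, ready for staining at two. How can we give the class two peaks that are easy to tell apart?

**Best answer**

In some renal carcinoma lines, five hours of those inhibitors moves the MitoSOX peak a long way only when glucose is missing. Inhibitors in normal medium, or glucose removal alone, barely move it, so your students could get overlapping histograms.

Labs don't all get the same outcome, so rehearse with four tubes: vehicle and inhibitors, each with and without glucose. Exclude dead cells using a far-red dye and compare each treated median with its own vehicle. Plan the class around glucose-free medium unless the rehearsal also separates the peaks with glucose.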